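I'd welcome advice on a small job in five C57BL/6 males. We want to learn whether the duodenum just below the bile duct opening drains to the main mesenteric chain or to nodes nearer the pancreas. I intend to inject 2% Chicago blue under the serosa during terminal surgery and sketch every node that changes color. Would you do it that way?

Chicago blue is conventional, but in mouse intestine it spreads, like Evans blue, over too much gut and too many nodes to settle your question. Switch to AMI black Chinese calligraphy ink, which remains local and marks the one or two draining nodes in seconds. Don't substitute Pelikan India ink, which shows no visible drainage, judging from a qualitative look at one brand of each. In each anesthetized mouse, raise a small subserosal pocket at your duodenal site with 10 µl of AMI, and sketch the nodes that are black at 1 minute.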